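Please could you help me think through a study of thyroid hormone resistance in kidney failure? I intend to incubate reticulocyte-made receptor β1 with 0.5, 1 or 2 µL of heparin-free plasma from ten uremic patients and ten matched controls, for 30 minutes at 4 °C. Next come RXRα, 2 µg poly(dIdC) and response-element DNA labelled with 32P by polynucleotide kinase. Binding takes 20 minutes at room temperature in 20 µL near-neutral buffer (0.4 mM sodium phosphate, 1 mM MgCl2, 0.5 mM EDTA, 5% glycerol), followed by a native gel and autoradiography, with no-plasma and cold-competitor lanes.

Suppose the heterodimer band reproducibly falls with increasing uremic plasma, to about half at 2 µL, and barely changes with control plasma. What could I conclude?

A fainter band can mean either less complex or less radioactivity per complex. The second possibility deserves attention because kinase labelling leaves an exposed 5′ phosphate, and alkaline phosphatase is often raised in kidney failure. To explain the result, uremic plasma would have to remove about half the label while control plasma removed almost none.

The conditions make that unlikely. The probe is absent during the cold preincubation and meets at most 10% plasma for 20 minutes, at room temperature and well below the enzyme's optimal pH. Moreover, 0.4 mM phosphate is a substantial concentration of a competitive inhibitor, amounting to 8 nmol against typically femtomoles of probe, and uremic plasma adds more. Roughly, 2 µL of plasma might turn over a few to a few tens of picomoles per minute under these conditions. With the probe competing against so much phosphate, the expected label loss is a few percent or less, far short of half.

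Plasma nucleases could also destroy the probe, since some magnesium remains free. However, the incubation is short, 2 µg of poly(dIdC) provides a large excess of decoy DNA, and the activity would have to be much greater in patients. This too is unlikely. The free probe on the same gel offers a check on both possibilities, as an unsaturated exposure should show intact probe and conserved total lane signal.

The reasonable conclusion is that uremic plasma contains something that dose-dependently reduces formation of the TRβ1–RXRα–DNA complex in vitro, by about half at 2 µL, provided the cold competitor confirms band specificity. This supports impaired receptor binding as a possible contributor to thyroid hormone resistance. It does not identify the factor, distinguish an effect on receptor integrity, dimerisation or DNA contact, or show that the factor reaches nuclei in patients. Plasma fractionation and a T3-responsive reporter assay would be the natural next steps.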